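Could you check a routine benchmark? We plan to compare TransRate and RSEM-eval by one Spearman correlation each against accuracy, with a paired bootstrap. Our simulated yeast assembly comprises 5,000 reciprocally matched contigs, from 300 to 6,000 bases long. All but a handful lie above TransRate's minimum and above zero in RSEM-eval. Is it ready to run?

**Reply:** The tools' different scales often worry people, but Spearman correlation uses only ranks.

I looked harder at the fact that contigs share a fixed pool of reads, since losers in any such contest read low. A mutant immune sensor, for instance, recovers little stimulatory RNA from infected cells, probably because host RNA crowds out viral RNA. In an assembly, accurate but redundant contigs can lose their reads and collect at the bottom score, deciding which tool appears better.

That takes a substantial pile, and you have a handful among 5,000. Go ahead with all matched contigs, use average ranks for ties, and report the two correlations with the bootstrap interval for their difference.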